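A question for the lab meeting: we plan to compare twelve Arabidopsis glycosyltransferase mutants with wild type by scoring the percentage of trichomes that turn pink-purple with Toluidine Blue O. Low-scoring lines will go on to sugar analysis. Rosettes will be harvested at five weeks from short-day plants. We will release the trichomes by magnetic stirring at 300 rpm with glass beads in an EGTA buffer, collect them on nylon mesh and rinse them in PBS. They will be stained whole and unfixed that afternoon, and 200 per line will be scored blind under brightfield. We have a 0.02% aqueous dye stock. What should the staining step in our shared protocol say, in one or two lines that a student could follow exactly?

Consider what the dye will meet in your tube. These are mature trichomes, whole and unfixed, each with a thick wall under a waxy cuticle. The pink-purple colour appears when dye molecules stack on acidic polymers, chiefly pectin, so the dye must first reach that wall.

The familiar minute or two in Toluidine Blue comes from sections, where the knife has already exposed the wall. An intact cuticle largely excludes aqueous dye. In your trichomes, entry will probably be through the detached base and any cracks made by the beads. A quick stain could therefore leave even wild type mostly pale, and your percentages would rank damage or permeability instead of wall composition. Blind scoring of 200 would not remove that bias.

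Could the EGTA be the larger problem? It removes calcium and may release some pectin, but every line gets the same treatment, and much should remain in such thick walls. Salt from the PBS competes with the dye, but a water rinse deals with that. Plant age is matched, and fixation is unnecessary for keeping a wall intact through an afternoon.

That leaves access as the thing to design around. Solvents might help, but they would leave the cutin behind and add another variable. Your stock is already dilute, so I would use it neat and allow a long time for diffusion.

The protocol should say: “Rinse trichomes once in water, then rock in 1 mL undiluted 0.02% Toluidine Blue O for 2 hours at room temperature. Rinse three times in water on the mesh, mount in water and score immediately.” I am fairly sure a brief stain would mislead, but less sure that two hours is enough. Before harvesting the mutants, try it on intact and crushed wild-type trichomes, and proceed only if both colour similarly, since pink confined to broken ends would mean you are still measuring entry.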